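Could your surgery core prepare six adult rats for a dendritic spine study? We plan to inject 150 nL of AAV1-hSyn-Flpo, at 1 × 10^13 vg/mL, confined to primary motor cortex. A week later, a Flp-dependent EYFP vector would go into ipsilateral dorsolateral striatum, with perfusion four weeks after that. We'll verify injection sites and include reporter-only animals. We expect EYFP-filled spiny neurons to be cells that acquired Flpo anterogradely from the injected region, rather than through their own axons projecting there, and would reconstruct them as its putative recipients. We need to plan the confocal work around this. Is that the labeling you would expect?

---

AAV1 at around this titer can pass anterogradely to postsynaptic neurons, and a recombinase lets a small amount of transferred vector switch on strong reporter expression. The main ambiguity is that AAV1 also travels retrogradely, which matters wherever connections are reciprocal. Here, motor cortex projects heavily to dorsolateral striatum, while spiny neurons project to the pallidum, entopeduncular nucleus and substantia nigra. They have essentially no axons in motor cortex through which to collect the virus.

Could Flpo reach them by direct spread? A 150 nL injection confined to rat cortex, with white matter between it and the striatum, makes that unlikely, and the sites will be verified. Recombinase-independent EYFP expression would show up in the reporter-only animals. Passage through an intermediate relay should be negligible, since the vector doesn't replicate and even the first transfer is inefficient.

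Depending on its capsid, the reporter could enter corticostriatal terminals and label Flpo-positive cortical neurons. That would add fluorescent axons to the striatal field, but they would be readily distinguishable from spiny dendrites traced to a local cell body, so the interpretation holds.

For imaging, I expect only a fraction of the true recipients to be labeled, which helps in isolating dendritic arbors. Four weeks should allow adequate filling, and once recombination occurs, brightness depends mainly on the reporter vector. Calling the cells putative recipients is appropriately cautious, since labeling doesn't establish which individual spines receive motor cortical input.

Yes, with good confidence, I expect scattered EYFP-filled spiny neurons that acquired Flpo anterogradely, located where the cortical terminal field overlaps the reporter injection. I would prepare the six rats as proposed and plan the confocal work around that region.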